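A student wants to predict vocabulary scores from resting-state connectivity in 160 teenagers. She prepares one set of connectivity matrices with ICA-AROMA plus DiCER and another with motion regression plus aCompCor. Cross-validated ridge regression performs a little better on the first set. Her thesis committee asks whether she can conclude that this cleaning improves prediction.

She should rebuild the first analysis about ten times, from ICA through prediction, and present the mean accuracy with its range.

**1. Why is her existing comparison inadequate?**

ICA's random initialization changes what gets removed, and DiCER accentuates those changes. They do not wash out over a sample like hers. Accuracy may drift by a few hundredths in r, as much as pipelines differ. That estimate rests on little evidence, so she must measure the drift herself. Reshuffling folds or bootstrapping her existing matrices cannot expose it.

**2. What exactly should she repeat?**

She should keep participants, folds and settings constant, choose new recorded ICA seeds, and confirm that different components emerge. Each rebuild gets its own tissue signals, DiCER regressors, filtering, matrices and trained model. She then averages the accuracies, because averaging matrices would test another pipeline. One aCompCor analysis suffices.

**3. When can she claim an improvement?**

The average advantage should be large relative to s/√K, where s is the standard deviation over K rebuilds, and should survive a paired bootstrap of participants. If aCompCor's accuracy sits inside her range, she must say that either pipeline can win on a given run.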